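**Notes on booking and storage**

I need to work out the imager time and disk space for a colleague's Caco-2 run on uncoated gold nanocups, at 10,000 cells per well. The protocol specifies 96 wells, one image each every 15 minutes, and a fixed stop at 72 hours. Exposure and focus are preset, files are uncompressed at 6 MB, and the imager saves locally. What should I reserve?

Network dropouts needn't worry me, since the files stay on the instrument.

The sensor detects only closely attached material, so sparse cells on bare gold may read faintly. A 100 µg/mL polyethyleneimine coat and 20,000 cells can do better, although labs differ and anyone optimising signal should compare for themselves.

Could a faint signal change my answer? It could if the run waited for a plateau, or if file size depended on image content. But the stop time is fixed, and a nearly empty frame takes as many bytes as a full one.

Ordinary arithmetic will do. Counting time zero, 289 rounds of 96 images come to about 166 GB. I'll reserve 200 GB and 72 hours, plus setup time.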